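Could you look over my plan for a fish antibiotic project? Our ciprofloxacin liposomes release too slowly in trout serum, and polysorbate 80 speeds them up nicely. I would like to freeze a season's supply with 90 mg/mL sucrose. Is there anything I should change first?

Switch to polysorbate 20 or Brij 30, because polysorbate 80 can clump frozen liposomes even with sucrose. Expect mainly a burst, though. Freezing crystallizes the enclosed drug, roughly halving its release rate.

That estimate may not transfer to your conditions, so test-freeze a few vials and discard any that cloud or sediment. Against unfrozen and surfactant-free frozen controls, compare initial percent free drug, R0, and then 100 × (R30 − R0)/(100 − R0), where R30 is the thirty-minute reading. If you need speed throughout, keep the supply unfrozen.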